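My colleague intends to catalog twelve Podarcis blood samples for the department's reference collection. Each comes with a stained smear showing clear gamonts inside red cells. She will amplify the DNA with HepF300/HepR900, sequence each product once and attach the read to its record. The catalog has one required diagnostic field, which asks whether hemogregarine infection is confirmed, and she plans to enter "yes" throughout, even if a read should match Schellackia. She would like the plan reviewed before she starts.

The plan is sound. Sequencing with these primers causes trouble when someone takes a clean Schellackia or Lankesterella read to mean that Hepatozoon is absent. A small number of Podarcis co-infections show that it can be there without appearing in the trace. If her diagnosis depended on such a read, she would have to leave Hepatozoon undetermined and retest by melt-curve qPCR.

Here, however, every sample has a smear with clear gamonts. Those establish hemogregarine infection, which is exactly what the field asks about. A Schellackia sequence would show that Schellackia is present as well, and would take nothing away from what is visible on the slide. No qPCR result could change her entry, so the extra assay is unnecessary.

She should run the PCR with its usual controls, trim the reads and attach each under the name of the parasite it matches. She should then cite the smear as the basis of the diagnosis and enter "yes" for all twelve samples, as she proposed.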